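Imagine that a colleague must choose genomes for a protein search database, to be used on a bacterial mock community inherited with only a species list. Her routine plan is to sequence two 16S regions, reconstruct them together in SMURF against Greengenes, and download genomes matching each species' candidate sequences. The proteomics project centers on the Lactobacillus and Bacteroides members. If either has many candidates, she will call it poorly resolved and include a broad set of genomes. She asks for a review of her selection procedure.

Her procedure could label a key species poorly resolved when one of her own read sets gives a much narrower list. The genome selection would inherit that judgment. In a mock community reconstructed from two regions, joint analysis reduces average ambiguity, yet about 40% of species are less well resolved than by their better region alone. SMURF fits read counts, so its joint list is not simply the candidates on which both regions agree.

The joint run remains the right basis for the overall profile. Before choosing genomes for the two central species, she should do the following.

1. Reconstruct each region separately, using the same reads, Greengenes release and filters as in the joint run. These two extra runs are the most important change, because the joint output alone cannot reveal a loss.

2. In all three outputs, merge groups by species, discard species whose total is below 0.1%, and renormalize.

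3. For each central species in each run, collect the candidates from all its groups. Using only the largest group would leave out part of the uncertainty.

4. Scale the candidate weights p to sum to one and calculate exp(−Σ p ln p). This gives the effective number of candidates, accounting for both their number and their evenness.

5. Compare the joint value with the smaller single-region value. Where the joint value is equal or lower, she can select genomes from the joint list as planned.

6. Where the joint value is higher, keep both lists. A narrower list is not necessarily the correct one, and switching to it outright could remove the appropriate genome from the database.

She should record all three ambiguities for both species in the database documentation. For a species that loses in the joint run, she should include genomes matching both lists, mark which list supports each, and prune them only after independent evidence, such as Sanger sequencing of that member, settles its identity.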